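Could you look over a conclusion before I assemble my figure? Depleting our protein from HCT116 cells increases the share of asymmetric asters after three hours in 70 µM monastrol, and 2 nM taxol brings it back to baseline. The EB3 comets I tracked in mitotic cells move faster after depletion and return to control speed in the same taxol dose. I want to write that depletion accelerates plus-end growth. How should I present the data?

Write it as you propose. Taxol-sensitive asymmetry can mislead when it is the only evidence for direction, because removing a protein that aids assembly can produce it too. You have measured mitotic plus-end speed directly, so your conclusion does not depend on that inference.

Lead with comet speeds for control and depleted cells, with and without taxol, then show the asters as supporting evidence. Laboratories differ on how reliably shape follows speed, so check the agreement across your existing replicates as you plot them. This claim needs no further experiment.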